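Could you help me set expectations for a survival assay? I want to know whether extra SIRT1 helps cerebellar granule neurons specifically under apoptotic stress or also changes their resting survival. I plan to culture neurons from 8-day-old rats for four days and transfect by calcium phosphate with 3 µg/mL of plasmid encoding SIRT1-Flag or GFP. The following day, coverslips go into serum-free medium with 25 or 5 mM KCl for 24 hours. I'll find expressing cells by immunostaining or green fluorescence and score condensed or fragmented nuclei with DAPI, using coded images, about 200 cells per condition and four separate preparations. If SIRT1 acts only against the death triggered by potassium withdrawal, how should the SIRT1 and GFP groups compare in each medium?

Granule neurons stay largely healthy for 24 hours in serum-free 25 mM KCl, so that medium reports resting survival. In 5 mM KCl they lose the depolarisation-driven calcium signal that sustains them, and roughly half typically become apoptotic within a day. A protein that opposes only this death has something to prevent only in low potassium.

Only the SIRT1 construct carries Flag, so could the tag supply the protection? It would need anti-apoptotic activity of its own, and this eight-residue, hydrophilic epitope has no recognised activity of that kind. It is not a credible source of a sizeable rescue, and GFP is a reasonable comparator.

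Compare the groups using your four preparations as replicates, testing the interaction between plasmid and medium. In 25 mM KCl, expect SIRT1 and GFP cells to survive about equally well, at roughly 80–90%. In 5 mM KCl, expect GFP survival to fall to roughly 40–60%, while SIRT1 cells show clearly fewer condensed or fragmented nuclei and stay closer to their high-potassium survival.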